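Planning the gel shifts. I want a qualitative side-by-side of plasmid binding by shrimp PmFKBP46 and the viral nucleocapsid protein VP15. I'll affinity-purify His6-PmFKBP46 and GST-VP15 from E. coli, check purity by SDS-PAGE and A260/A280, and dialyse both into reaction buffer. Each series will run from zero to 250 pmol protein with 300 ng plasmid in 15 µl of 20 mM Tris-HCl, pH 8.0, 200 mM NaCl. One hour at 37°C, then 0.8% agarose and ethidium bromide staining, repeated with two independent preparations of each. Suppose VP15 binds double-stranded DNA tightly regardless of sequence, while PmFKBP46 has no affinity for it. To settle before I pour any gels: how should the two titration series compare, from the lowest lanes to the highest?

Let's put the amounts on the board first. Our 300 ng of plasmid is roughly 460 pmol of base pairs, and 250 pmol of protein in 15 µl is about 17 µM. At the top we therefore have around one protein for every two base pairs, which is ample for a tight, nonspecific binder to coat the DNA. The 200 mM NaCl will discourage weak electrostatic sticking while allowing tight binding.

Could that much protein slow the plasmid without binding it? We are adding roughly 12 µg of PmFKBP46, or under 1 mg/ml. That is far too little for appreciable viscosity or crowding, and the pores in 0.8% agarose are large enough for free protein and plasmid to move independently. Dialysis also removes the elution components that might distort a lane.

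Could the tags do the binding? A His6 tag is mostly uncharged at pH 8, and GST has no appreciable affinity for DNA under these conditions. To mislead us, either would have to hold the plasmid throughout electrophoresis, which is unlikely. GST adds mass and dimerises, so it may enlarge the VP15 shift or encourage bridging between plasmids, but that only changes the appearance of real binding. A GST-only lane would document the point.

So we expect the two series to match at zero protein, with the usual supercoiled and open-circular bands, and then diverge. With GST-VP15, the lowest amounts should give slight retardation or smearing, intermediate amounts should progressively deplete the free bands, and the highest should leave DNA in or near the wells. Those complexes may look fainter because condensed DNA takes up less ethidium. With His6-PmFKBP46, the bands should stay at the same positions and about the same intensity as the zero-protein lane, all the way to 250 pmol.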